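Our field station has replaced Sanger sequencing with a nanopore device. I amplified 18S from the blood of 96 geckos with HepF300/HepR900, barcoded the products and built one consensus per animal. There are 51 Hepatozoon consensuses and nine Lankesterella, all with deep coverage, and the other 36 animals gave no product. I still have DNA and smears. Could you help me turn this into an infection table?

Your nine Lankesterella libraries were made from HepF300/HepR900 products. Although designed for Hepatozoon, these primers favor eimeriorinids such as Lankesterella in mixed infections. The bias arises during PCR, so changing sequencers does not remove it, and a deep, clean consensus can come from a gecko carrying both.

Enter those nine as "Lankesterella present, Hepatozoon undetermined." You can search their raw reads for Hepatozoon, but finding none settles nothing.

Go back to the original DNA, run the hemogregarine-specific HEMO primers with positive and negative controls, and sequence any products. Gamonts on a smear also establish hemogregarine infection. Write "not detected" only after a negative independent molecular test, since smears miss light infections.

For now, detected Hepatozoon prevalence lies between 51/96 and 60/96. Geckos without a product may have light infections, so screen everyone by qPCR if you can. Your Lankesterella count is also a minimum.

Evidence for the bias is limited, and its strength is unknown. Run known mixtures through your whole workflow to see what it hides.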